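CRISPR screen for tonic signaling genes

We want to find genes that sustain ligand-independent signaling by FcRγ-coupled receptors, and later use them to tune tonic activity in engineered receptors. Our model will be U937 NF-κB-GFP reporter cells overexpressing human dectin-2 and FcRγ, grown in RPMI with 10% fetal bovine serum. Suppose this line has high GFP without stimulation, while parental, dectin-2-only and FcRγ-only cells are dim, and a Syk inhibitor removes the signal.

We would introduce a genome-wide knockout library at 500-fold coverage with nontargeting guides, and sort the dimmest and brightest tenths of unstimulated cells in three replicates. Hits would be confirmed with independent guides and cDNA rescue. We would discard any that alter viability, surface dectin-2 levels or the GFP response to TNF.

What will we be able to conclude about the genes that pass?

Your GFP reports NF-κB activity downstream of Syk, and it will look the same whether dectin-2 signals spontaneously or is being engaged by something in the culture. Dectin-2 is a calcium-dependent lectin that binds high-mannose structures. U937 cells carry their own glycoproteins, dying cells expose immature mannose-rich ones, and serum supplies more potential ligands. With an overexpressed receptor, even weak binding could produce a steady signal.

The dim parental and single-component lines argue against a leaky reporter or FcRγ acting alone, and the inhibitor supports Syk dependence. However, a receptor responding to a ligand in the dish would give exactly the same pattern.

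Your validation is good at what it covers. Independent guides and rescue make off-target effects unlikely, while the filters remove sick cells, reduced surface receptor and general defects in NF-κB or GFP expression. Now consider a knockout that changes mannose processing or removes a glycoprotein ligand from the same cell's surface. It could change GFP, leave viability, dectin-2 levels and the TNF response intact, and rescue perfectly. It would pass every test, yet probably do nothing for an engineered receptor with a different binding domain.

An absence of glycosylation hits would not clear the model either. If the ligand comes from serum or neighboring cells, a knockout cell in the pool still encounters it, and you would simply recover the machinery of ordinary ligand-driven signaling, such as Syk and CARD9.

So you could conclude that the passing genes regulate dectin-2/FcRγ-dependent reporter activity in these cells without added stimulus. You could not yet call that activity ligand-independent. I can't tell whether a ligand is responsible, but the risk is substantial.

Before screening, I would mutate the sugar-binding EPN motif to disable mannose recognition, verify the loss of binding, and compare GFP with wild type at matched surface expression. If the mutant stays bright, run the screen in that line, where hits will be much better candidates for tonic regulators. If it goes dim, your signal probably depends on glycan recognition, and you need a different receptor for this question.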